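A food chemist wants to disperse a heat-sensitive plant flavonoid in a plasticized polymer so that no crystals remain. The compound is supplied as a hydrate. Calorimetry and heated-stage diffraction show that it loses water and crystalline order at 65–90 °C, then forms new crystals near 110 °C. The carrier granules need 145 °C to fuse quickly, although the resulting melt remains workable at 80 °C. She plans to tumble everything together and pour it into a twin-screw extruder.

**What will her plan waste?**
It wastes the brief disorder that makes the freshly dehydrated flavonoid easier to dissolve. Crystals can form again before the granules fuse.

**How should she feed the ingredients?**
She should melt polymer and plasticizer alone at 145 °C, cool them to about 80 °C, and add the intact hydrate through a second feeder. Dehydration then happens inside fluid carrier, below the recrystallization temperature.

**Where does mixing matter most?**
An intensive kneading block belongs immediately after that addition, so the compound disperses before it can regain order.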